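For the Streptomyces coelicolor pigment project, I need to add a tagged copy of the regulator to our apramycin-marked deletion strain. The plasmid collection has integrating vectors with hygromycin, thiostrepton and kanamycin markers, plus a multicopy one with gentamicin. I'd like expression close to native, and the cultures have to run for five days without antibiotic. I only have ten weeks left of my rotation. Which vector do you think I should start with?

Start with the hygromycin integrating vector, carrying the tagged regulator under its own promoter. It should give you roughly one copy, stay put for five days without selection, and be compatible with your apramycin marker. The multicopy vector risks both plasmid loss and dosage effects on pigment.

Check that the vector has oriT and that its attachment site (usually phiC31 or phiBT1) is free in your strain. Then I would proceed as follows:

- Clone the gene with about 300 to 500 bp of upstream sequence, or the operon promoter if it is cotranscribed. A C-terminal 3xFLAG on a short linker is a reasonable default, unless the DNA-binding domain is at that end.
- Select in E. coli with 50 to 100 µg/mL hygromycin in low-salt LB, since salt weakens the drug.
- Conjugate from ET12567/pUZ8002, because S. coelicolor restricts methylated DNA. Heat-shock about 10^8 spores at 50°C for 10 minutes, mix with washed donors, and plate on SFM with 10 mM magnesium chloride.
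- After 16 to 20 hours at 30°C, overlay to give about 50 µg/mL hygromycin and 25 µg/mL nalidixic acid.
- Restreak three or four exconjugants on both drugs, confirm by PCR, and make spore stocks.

Build the untagged version and introduce the empty vector at the same time. Integration alone can shift pigment production, and the untagged copy tells you whether poor complementation is the tag's fault.

If the hygromycin vector proves unsuitable, kanamycin is a workable second choice, but pUZ8002 already confers that resistance, so you would need another donor or a second marker. Thiostrepton selects cleanly in Streptomyces, though it also needs a separate E. coli marker.

Allow two weeks for cloning and three for conjugation and spore stocks, leaving five for experiments. Order the primers and streak your strain for spores today.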